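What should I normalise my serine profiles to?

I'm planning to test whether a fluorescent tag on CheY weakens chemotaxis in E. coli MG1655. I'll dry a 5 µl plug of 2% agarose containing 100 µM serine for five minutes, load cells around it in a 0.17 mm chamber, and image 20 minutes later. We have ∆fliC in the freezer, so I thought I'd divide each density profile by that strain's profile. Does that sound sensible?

Best answer: Use a swimming reference instead. Under your conditions, ∆fliC cells don't spread evenly up to the plug. By the time you image, the strip next to it has none of them. You would be dividing by almost nothing just where you care most, and even a feeble response from your tagged strain could look impressive.

The strip doesn't mean that serine repels them. It goes with being unable to swim, rather than being unable to sense serine. They may fail to cross a still layer of liquid, or a thin skirt of agarose may hold them out of focus, but neither explanation has been demonstrated.

Load these at equal density, all in the MG1655 background:

1. Put the tagged strain and untagged wild type at separate serine plugs.
2. Put wild type at a buffer-only plug.
3. Put ∆tsr, which swims but cannot detect serine, at a serine plug.

Neither of the last two accumulates. Plot them as your baseline, and judge the tag by how far the tagged and untagged profiles rise above them at matching distances.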